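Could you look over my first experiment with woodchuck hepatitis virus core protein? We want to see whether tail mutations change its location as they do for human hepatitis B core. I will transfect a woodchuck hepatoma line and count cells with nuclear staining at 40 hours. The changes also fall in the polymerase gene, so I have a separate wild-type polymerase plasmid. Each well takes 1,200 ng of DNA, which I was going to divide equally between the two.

With human hepatitis B core, polymerase supplied from another plasmid tends to shift staining toward the cytoplasm, weakening nuclear phenotypes. I cannot say that woodchuck core behaves identically, but an equal split risks hiding what you want to see.

Begin with less than a fifth as much polymerase plasmid as core plasmid. For your total, that means under 200 ng, so try 150 ng with 1,050 ng of core plasmid.

This guide comes from one construct in Huh7 cells, so test it in your line. Keep core at 1,050 ng and add 0, 40, 75 or 150 ng polymerase, topping up with empty vector. Use a nuclear mutant if you have one, and favor the low end if its nuclear staining declines.

Next, map wild type over several doses and harvest times. The human virus's core can be nuclear early or at low abundance without any mutation. Compare your mutants with wild type at one shared dose and time, using one antibody, and blot for similar expression. Believe shifts that point the same way with and without polymerase.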